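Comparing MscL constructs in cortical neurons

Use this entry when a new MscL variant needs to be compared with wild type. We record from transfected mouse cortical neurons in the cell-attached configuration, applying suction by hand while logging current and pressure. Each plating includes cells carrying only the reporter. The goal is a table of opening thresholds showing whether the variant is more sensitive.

1. **Repeat suction until the patch gives several full responses, and compare constructs on these.** Full responses are large, relatively quiet and shut sharply on release. Early cycles often give partial bursts of small events, probably because the cytoskeleton resists stretch. Scoring those can make a sensitive variant look like wild type.
2. Standardize the stimulus, because geometry and history affect threshold. Use matched 6–10 MΩ pipettes, and settle ramp speed, rest time and a cycle limit in pilots. Ten cycles is a provisional starting point.
3. Take each ramp to about 150 mmHg, then release and wait for recovery. Stopping at the first flicker may prevent you from seeing a full response.
4. Sort sweeps by shape, blind to construct and pressure, so expectations cannot steer the labels. Exclude any that do not regain baseline, since the seal may be damaged.
5. Record the pressure at the first evoked current or clear change of slope. Average the classes separately per patch, because pooling dilutes differences. Count each cell as one replicate.
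6. Tabulate partial thresholds, cycles to conversion and the fraction never converting, so exclusions are visible. Never fill a missing full value with a partial one.
7. Cycle reporter-only cells identically to exclude background currents. Plot threshold by cycle to confirm that full responses settle.
8. Record excised patches, which have less cytoskeletal support and should match the full thresholds. This check matters because the evidence is thin, the mechanism is inferred and the pressure ceiling may compress partial values.
9. For literature comparisons, estimate tension as τ = γ + rP/2. Use 1.6–3.7 mN/m for adhesion γ, the tip radius for r and 133 Pa per mmHg for suction P.

Cycling may not suit inactivating or tether-gated channels. For questions about undisturbed cells, early responses may be more relevant.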